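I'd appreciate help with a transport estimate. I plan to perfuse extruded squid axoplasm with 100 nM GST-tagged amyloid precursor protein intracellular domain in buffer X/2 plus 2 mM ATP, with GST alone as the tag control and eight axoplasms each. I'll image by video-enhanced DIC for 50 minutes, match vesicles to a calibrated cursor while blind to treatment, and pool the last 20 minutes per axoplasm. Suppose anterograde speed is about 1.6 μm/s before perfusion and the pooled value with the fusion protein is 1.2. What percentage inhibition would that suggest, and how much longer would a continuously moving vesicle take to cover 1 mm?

Your baseline and treated speeds are measured at least half an hour apart, so any rundown would count as inhibition. However, extruded axoplasm in X/2 with millimolar ATP normally sustains transport for well over 50 minutes, making a spontaneous fall of a quarter unlikely. Your GST-only axoplasms age for the same time and should stay near 1.6 μm/s.

The suggested inhibition is therefore (1.6 − 1.2)/1.6, or 25%. Covering 1 mm takes 625 seconds at 1.6 μm/s and about 833 seconds at 1.2 μm/s. The vesicle would need about 208 seconds more, which is roughly 3.5 minutes, or 33% longer.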